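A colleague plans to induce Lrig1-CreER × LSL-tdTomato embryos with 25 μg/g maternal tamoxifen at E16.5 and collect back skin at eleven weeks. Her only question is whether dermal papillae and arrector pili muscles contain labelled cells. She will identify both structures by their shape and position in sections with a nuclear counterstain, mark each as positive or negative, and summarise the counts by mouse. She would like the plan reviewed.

The plan suits the question. Efficient embryonic induction of this line does give broad labelling in adult back skin, reaching the dermal sheath, reticular layer and occasional Sca1+ cells in the fat. That causes trouble when someone uses reticular dermis as a blank, or reads a deep red cell as evidence of migration or a change of fate. Such work calls for counts in all compartments and matched controls.

Here, however, she asks only whether two anatomically identified structures carry label. She will recognise a papilla by its place at the follicle base, and an arrector pili by its oblique bundle of muscle cells attached to the follicle. Neither identification relies on tdTomato being confined to a layer. Red fibroblasts elsewhere in the section do not change whether those structures contain red cells, so counting the reticular and adipocyte layers would add work without altering her answer.

She should go ahead with ordinary scoring and report, for each mouse, how many of the papillae and muscles examined contain label.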